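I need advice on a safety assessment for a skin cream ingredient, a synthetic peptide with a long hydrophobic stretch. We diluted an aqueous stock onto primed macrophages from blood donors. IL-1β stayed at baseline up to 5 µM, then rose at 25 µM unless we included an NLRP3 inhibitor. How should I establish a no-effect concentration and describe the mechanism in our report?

Hold off on declaring 5 µM inactive. If much of the ingredient is undissolved, you are underestimating its activity, and ingested particles could account for the NLRP3 signal.

Reconstitute dry material in undiluted DMSO, since adding some afterwards may leave particles intact. Retest from 0.1 µM through 1 µM to 10 µM against matched vehicle, reading IL-1β and LDH. Verify at 200× that microparticles are absent, and attribute NLRP3 activation to dissolved peptide only if inhibition persists. Experience differs among laboratories, so run both preparations on each donor's cells.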